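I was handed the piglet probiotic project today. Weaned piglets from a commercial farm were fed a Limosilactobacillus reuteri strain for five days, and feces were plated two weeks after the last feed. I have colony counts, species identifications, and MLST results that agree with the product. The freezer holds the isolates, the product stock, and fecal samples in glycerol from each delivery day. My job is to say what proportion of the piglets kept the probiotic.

Piglets commonly carry L. reuteri already. A resident could share the product's few MLST genes and even keep the product out, so I could score every animal positive when none retained it. I don't know how likely that is in this herd, but I can check.

I will culture the arrival samples from every delivery, then compare whole genomes of those residents, the stock, and several later colonies per piglet. Only animals with isolates that match the stock and differ from the residents will count. Until then, I can report only carriage of that sequence type.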